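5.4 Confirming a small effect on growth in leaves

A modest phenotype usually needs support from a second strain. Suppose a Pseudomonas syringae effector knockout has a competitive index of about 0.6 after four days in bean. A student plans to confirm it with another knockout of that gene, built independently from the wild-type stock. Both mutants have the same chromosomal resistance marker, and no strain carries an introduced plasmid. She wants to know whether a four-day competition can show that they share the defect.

Four days is suitable. Confirmation needs a longer experiment when a subtle effector mutant is complemented from a plasmid, because rescue in bean leaves then appears later than the defect. That lag may reflect the dosage or expression of the added gene, or the cost of the vector. The student's strains have neither an added effector gene nor a vector. She is measuring the defect itself, for which an early harvest is valid, and the standard procedure applies.

1. Grow the wild type and both knockouts under the same conditions, and suspend each in 10 mM MgCl2.
2. Mix each knockout separately with wild type in equal proportions, at 5×10^4 cfu/ml.
3. Plate dilutions of each inoculum with and without the antibiotic. The selective plates give the mutant count, and subtracting this from the total gives the wild-type count.
4. Infiltrate 200 µl into bean leaves, using three replicates for each mixture.
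5. On day 4, cut five 10-mm discs from each infiltrated leaf and homogenize them in 1 ml of 10 mM MgCl2. Dilute, plate and count as for the inocula.
6. Calculate the competitive index by dividing the mutant-to-wild-type ratio in the leaf by that in the inoculum. If the input ratio were 1.0 and the output ratio 0.6, for example, the index would be 0.6.
7. Repeat the experiment, and test whether each knockout's mean log index is below zero.

Two independently constructed strains are unlikely to have picked up the same accidental mutation. A shared defect therefore ties the phenotype to the disruption they have in common, whereas a defect confined to the original strain suggests a change elsewhere in its genome.

The student should harvest on day 4 and report the defect as reproduced if both knockouts give similar indices significantly below 1.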